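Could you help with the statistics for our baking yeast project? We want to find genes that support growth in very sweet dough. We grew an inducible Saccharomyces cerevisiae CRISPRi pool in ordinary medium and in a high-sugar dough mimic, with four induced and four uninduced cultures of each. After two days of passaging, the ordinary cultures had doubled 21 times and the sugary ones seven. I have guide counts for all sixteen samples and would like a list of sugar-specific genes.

The threefold gap in generations should drive the plan. Log2 fold changes often fail to keep pace with generations, perhaps because counts hit a floor, cells escape repression or the pool's composition shifts. A guide stuck at −4 in both media would look three times as costly in sugar after division by generations. Your replicates would all share that error.

1. Plot each guide's ordinary-medium fold change against its high-sugar value and add a smooth curve. If it is straight with slope three, linear scaling is enough. Otherwise, your candidates are the genes that depart from the curve, and you should continue.

2. Express everything as counts per million. Within each medium, average the uninduced cultures to get each guide's baseline b, and discard poorly covered guides.

3. For each induced abundance x, estimate the strain's doublings as n = m + log2((x + 0.5)/b), setting m to 21 or 7.

4. Assemble one matrix N, with guides in rows and all eight induced cultures in columns. Run normalizeBetweenArrays(N, method="cyclicloess") in limma to obtain n*. Both media must be in that matrix, since the trend between them is what you are removing.

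5. Compute b × 2^(n* − m), scale each sample back to its original read total, and round. Keep the uninduced counts as sequenced.

6. Redraw the plot, then fit ~ condition * exposure in DESeq2. If the slope is now about one, code exposure as induced or uninduced so that you do not correct twice. If it is about three, use generations of induction, with zero for uninduced cultures.

7. Test the interaction against a threshold, such as lfcThreshold=1 at adjusted P below 0.05, remembering that its units follow your exposure coding.

Interactions should then center on zero at all depletion levels, with few ribosomal hits. The procedure has not been benchmarked, and it assumes most guides behave alike in both media, so it could hide a library-wide sugar effect. Measure growth rates for your leading strains, and harvest at equal generations next time.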